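When does a dark cell mean what I think it means? I've been reading about reporter viruses that make infected cells glow. The cells fuse, begin to die and stop glowing, though some stay attached. A fluorescence score then lists the most advanced infections as uninfected.

Fungal spores cause similar trouble. Those that miss a wall dye are assumed to be sheltered inside airway cells. Yet spores outside can stain faintly too, probably because the cells halt their germination, so uptake is overestimated. In both assays, a change of condition hides something that is still there.

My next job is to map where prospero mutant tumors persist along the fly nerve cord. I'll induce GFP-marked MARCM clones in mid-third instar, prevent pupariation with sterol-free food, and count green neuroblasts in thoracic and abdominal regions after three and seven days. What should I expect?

My tumor cells must keep up their fluorescence, like the infected cells, and may stop growing, like the spores. Here the known outcome resembles quiescence: within about a week, late-induced mutant neuroblasts rarely divide, and many lose GFP, probably through reduced transcription, while retaining the neuroblast protein Miranda. So I expect low green counts, and could map regression where tumors remain.

I'll induce sparsely and stain both ages for Miranda, GFP, DNA and phospho-histone H3. I'll locate clusters of surplus Miranda-positive cells without consulting GFP, excluding solitary normal neuroblasts by their positions in matched controls. Then I'll count every member and report the green fraction separately for each region and age.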